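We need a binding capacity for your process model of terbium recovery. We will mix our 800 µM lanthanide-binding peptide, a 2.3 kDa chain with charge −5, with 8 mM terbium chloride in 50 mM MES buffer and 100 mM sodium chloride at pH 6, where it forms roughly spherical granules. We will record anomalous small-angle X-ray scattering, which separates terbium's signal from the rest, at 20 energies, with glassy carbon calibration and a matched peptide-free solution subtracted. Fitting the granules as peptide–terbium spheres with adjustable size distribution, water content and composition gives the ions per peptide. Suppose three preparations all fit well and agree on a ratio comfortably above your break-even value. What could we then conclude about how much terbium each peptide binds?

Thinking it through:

What does the fitted ratio actually count? The energy-dependent signal reports terbium concentrated in the granules relative to the surrounding liquid, however it is held there.

Could the subtraction distort that? Binding two ions per peptide would lower free terbium from 8 to 6.4 mM, so the blank would not quite match. But dissolved ions give a nearly flat background, distinguishable from the granules' curve, so that seems minor. Could water content trade off against composition? Adding water dilutes the terbium and peptide contrasts together, largely preserving their ratio, and twenty calibrated energies help separate them. Hydroxide precipitation is also unlikely to contribute much at pH 6.

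Is peptide in a granule representative of all the peptide added, then? That is harder to defend. A chain of charge −5 still carries −2 after binding one terbium, and reaches neutrality at about 1.7 ions. With ten ions supplied per chain, additional terbium can bridge neighbouring carboxylates, and accompanying chloride allows still higher loading. Those ions belong to the aggregate and may leave on washing or in a dilute feed. The peptide-free blank has no granules, so it cannot subtract them. Meanwhile, any chains remaining dissolved contribute little to the sphere scattering and may carry fewer ions. If granules held three ions per chain but contained only half the peptide, collecting them would recover 1.5 per chain supplied. Three preparations would reproduce that discrepancy just as faithfully as they reproduce the ratio.

I would read the result as the average terbium loading of granules formed at 8 mM terbium in this buffer. I am quite sure it does not by itself establish what an individual peptide binds, and using it as a general capacity risks overstating recovery. Before declaring break-even, separate the granules under the intended feed and wash conditions, assay their terbium, and give the model the amount recovered per peptide supplied.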